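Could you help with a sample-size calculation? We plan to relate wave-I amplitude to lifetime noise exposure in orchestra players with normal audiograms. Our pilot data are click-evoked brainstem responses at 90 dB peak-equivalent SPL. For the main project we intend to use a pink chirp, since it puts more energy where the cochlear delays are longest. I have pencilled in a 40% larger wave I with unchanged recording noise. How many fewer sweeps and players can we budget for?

Budget for no saving yet. A pink chirp at this level will probably give little or no wave-I gain.

Loud chirps shrink basal contributions while realigning them. The likely cause is that intense low frequencies also drive the base, and a chirp staggers that drive against the high-frequency drive. A pink spectrum can raise the loss to about a third in the highest band, without improving the percentage apical gain. Wave I relies heavily on the base. White is the better candidate, even for wave V.

Get your planning figure from a new pilot:

1. Make white and pink click–chirp pairs, matched within each pair in magnitude spectrum and energy. Use the standard delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. At your intended level, record all four in quiet and in spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Subtract successive responses to obtain bands. You need real chirp recordings, because shifting click responses assumes that nothing shrinks.
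3. Align click and chirp within each band. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusting to your latencies.
4. Compute 100 × (chirp − click)/click, bootstrapping over participants. Negative basal values indicate something beyond synchronization. Confirm that the bands account for the broadband result.
5. Before retuning delays for wave I, check whether the I–V interval falls steadily with band frequency, and whether summing bands on average wave-I rather than wave-V latencies enlarges it. Expect little help. Test individual alignment on held-out trials, since noise also aligns.
6. Divide your click sweep count by the square of the measured broadband chirp-to-click ratio, using its lower confidence limit and assuming equal noise. Base player numbers on the pilot's variability, since larger waves do not remove differences between people.

The evidence behind my expectations is thin and may not extend to hearing loss, so let the pilot decide.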